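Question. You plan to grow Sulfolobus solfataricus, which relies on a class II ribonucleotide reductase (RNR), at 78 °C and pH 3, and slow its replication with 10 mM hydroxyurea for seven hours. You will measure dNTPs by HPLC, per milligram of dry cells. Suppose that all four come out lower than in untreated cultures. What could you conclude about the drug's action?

Model answer. The denominator includes every cell, living or dead. Cells that lose their contents still have mass, so a lethal treatment can lower a metabolite per milligram even while it builds up in survivors that have stopped using it.

This exposure can kill a large share of the culture, and hydroxyurea may spare class II RNR. The decline therefore cannot establish RNR inhibition. Indeed, relative to total NTPs, dATP, dGTP and dTTP can rise two- to threefold, probably through reduced consumption, while dCTP falls by up to half. The evidence is thin and laboratories disagree, so this needs checking in these cultures.

Repeat with several doses and times, including the mildest that slows replication, and record viability and DNA content. Measure all four dNTPs and all four NTPs from equal cell numbers. If summed NTPs track intact cell number, compare dNTP/NTP ratios between treated and untreated samples. Otherwise, compare amounts per intact cell. Suggest restricted supply only if several marked decreases remain after this correction.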